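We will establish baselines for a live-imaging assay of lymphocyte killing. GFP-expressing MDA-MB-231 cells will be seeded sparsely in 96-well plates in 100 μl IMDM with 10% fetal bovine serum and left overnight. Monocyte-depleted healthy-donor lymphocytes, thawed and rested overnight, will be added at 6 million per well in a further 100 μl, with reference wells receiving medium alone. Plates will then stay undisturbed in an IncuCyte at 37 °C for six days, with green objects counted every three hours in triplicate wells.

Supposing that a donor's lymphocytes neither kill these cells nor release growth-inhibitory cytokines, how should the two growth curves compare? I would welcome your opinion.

The number that stops me is six million lymphocytes in 200 μl. That is 30 million per ml, roughly fifteen to thirty times an ordinary culture density, and they will settle onto about 0.32 cm². At around 7 μm across, they will form a bed roughly eight to ten cells deep over the tumour cells.

Can oxygen keep up? The medium is about 6 mm deep, and I estimate that diffusion delivers roughly 10 nmol per hour to the bottom. Even resting lymphocytes, at a rough 2 to 5 fmol per cell per hour, would want 12 to 30 nmol. The tumour cells beneath them should therefore become hypoxic within hours, while sparse cells in the reference wells remain well supplied.

Next I check the medium. IMDM provides about 5 μmol of glucose per well. At a rough 5 to 10 fmol per cell per hour, the lymphocytes would use 0.7 to 1.4 μmol daily, consuming most or all of it within six days. Lactate could reach tens of millimolar within a few days, acidifying the well, and hypoxia or alloactivation would hasten this. The rates are uncertain, but demand would need to be about tenfold lower for me to feel comfortable.

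The counts may also understate the surviving cells, because the lymphocyte bed scatters light, and GFP needs oxygen to mature and dims if the cytoplasm acidifies.

So I would not expect the curves to overlap, even with harmless lymphocytes. The reference should rise towards confluence, while the coculture should lag, probably within the first few days, then plateau or fall, mimicking killing. I would check whether six million is a slip and titrate down to roughly 100,000 to 300,000 per well. A lymphocyte-free reference cannot control for crowding, so I would also check final pH and glucose and include an equal number of non-cytotoxic cells.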